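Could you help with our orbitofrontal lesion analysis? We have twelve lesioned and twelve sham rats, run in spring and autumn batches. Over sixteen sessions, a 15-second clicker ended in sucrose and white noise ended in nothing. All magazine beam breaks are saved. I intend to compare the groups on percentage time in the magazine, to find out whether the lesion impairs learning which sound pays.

Your batches, and possibly your lesions, may differ in how rats show learning. A rat that swaps waiting for quick visits would look impaired on time.

Analyze and report time, entries and 15 seconds minus first-entry latency (zero for no response). Z-score these within each rat across all trials together, then calculate that rat's own first principal component, pointing toward approach. Test group × cue on those scores. A difference persisting there better supports a deficit, whereas raw differences alone suggest style. Lesion validation is slight, so inspect individual loadings and curves.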